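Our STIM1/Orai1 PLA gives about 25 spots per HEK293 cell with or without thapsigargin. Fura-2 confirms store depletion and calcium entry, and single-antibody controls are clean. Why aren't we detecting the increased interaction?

Counting may be hiding the increase. Store depletion packs STIM1 and Orai1 into small junctions, and PLA spots can get larger and brighter without becoming more numerous, possibly because neighbouring products merge. Labs differ on whether counts rise, so check this in your own cells.

These are the causes I'd consider, in order:

1. The response is in spot size. Reanalyse unsaturated images, ideally of the basal membrane, with Fiji's Analyze Particles, using one threshold and no watershed splitting or tight size limit. Compare mean spot area, integrated intensity and count per cell. If you're overexpressing, reduce expression, because crowding also produces resting signal.
2. Off-target binding is swamping the real signal. Endogenous Orai1 is scarce in HEK293 cells, many antibodies against it are poorly specific, and single-antibody controls miss two primaries binding near each other for the wrong reasons. Repeat the PLA after knocking out or knocking down each protein. If the spots persist, replace the offending antibody. If they only partly fall, titrate both primaries down.
3. The epitopes are inaccessible. Both must be cytosolic, so a luminal STIM1 or extracellular Orai1 epitope is a poor choice. STIM1's CAD/SOAR region also binds the Orai1 C terminus, which could mask antibodies against either. Try the distal STIM1 C terminus with an Orai1 N-terminal antibody.
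4. The PLA cells aren't captured in the activated state. Match your Fura-2 conditions, typically 1 to 2 µM thapsigargin for 5 to 10 minutes in calcium-free buffer, then fix directly in 4% PFA. Poly-lysine helps keep the cells attached.

Reanalyse your images and check the epitopes today. Then run control and knockdown cells with and without thapsigargin, alongside ordinary STIM1 IF. Keep amplification times identical, since they affect spot size. Whichever measure most reproducibly separates stimulated from resting controls should be your readout for later experiments.

No STIM1 puncta points to the treatment, fixation or STIM1 antibody. Puncta with knockdown-resistant PLA spots means background, provided the knockdown worked. Puncta with specific spots unchanged in all three measures points to masking.

If no antibody pair passes, use low-level tagged constructs with anti-tag PLA, placing both tags in the cytosol. For measuring the increase itself, live FRET or TIRF colocalisation is better, since each cell serves as its own baseline.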